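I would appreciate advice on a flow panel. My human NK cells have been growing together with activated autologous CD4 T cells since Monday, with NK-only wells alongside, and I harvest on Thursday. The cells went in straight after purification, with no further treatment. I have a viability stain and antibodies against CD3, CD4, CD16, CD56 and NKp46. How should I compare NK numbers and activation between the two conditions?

Most people would begin by gating out CD3-positive cells. Here that can discard real NK cells, probably including those that received help, because contact can leave them carrying T cell CD3 and staining weakly for CD4. Instead, disperse conjugates with EDTA, gate live singlets, and select CD56+ cells expressing NKp46 or CD16. Examine CD3 and CD4 last, removing only events as bright as that well's T cells. Apply this gate to both conditions. It has not been well validated, so check it next time by labelling the NK cells with CFSE before mixing.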